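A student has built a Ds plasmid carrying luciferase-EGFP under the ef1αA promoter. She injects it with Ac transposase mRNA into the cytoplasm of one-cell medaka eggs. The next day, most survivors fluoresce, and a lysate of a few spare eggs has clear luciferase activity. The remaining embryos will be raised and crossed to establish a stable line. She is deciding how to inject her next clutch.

**1. When does cytoplasmic injection sacrifice yield?**

It does so when the product is a one-day whole-egg lysate. Protein made outside the embryo then counts, and yolk injection of an ef1αA Ds plasmid with Ac mRNA gives roughly 3.5 times the activity. The β-actin plasmid and mRNA lack that large gain.

**2. Does that apply here?**

No. She is breeding a line, so the DNA must reach future germ cells, and material passes poorly from yolk into the embryo.

**3. What should she do?**

She should keep injecting the cytoplasm, raise fluorescent embryos, and screen their offspring.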